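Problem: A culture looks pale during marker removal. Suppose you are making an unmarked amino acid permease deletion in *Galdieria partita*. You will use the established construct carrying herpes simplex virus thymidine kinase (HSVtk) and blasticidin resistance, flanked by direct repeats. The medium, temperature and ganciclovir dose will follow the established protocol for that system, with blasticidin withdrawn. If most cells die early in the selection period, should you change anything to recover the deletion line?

Explanation: Extensive death is the intended outcome. HSVtk makes ganciclovir toxic to cells that retain the cassette, and at the start these are nearly the whole population. The few that have lost it by recombination between the repeats need time to multiply.

There is a red algal system in which the drug needs replacing. In haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1, cells with HSVtk fused to a chloramphenicol resistance enzyme are barely slowed by ganciclovir, so 5-fluoro-2′-deoxyuridine is used. That failure might stem from the organism, the construct or the growth conditions. Your experiment matches the working *G. partita* system in all three, and ganciclovir kills marker-bearing cells in that system. You therefore have no need for another drug or a preliminary dose comparison.

Action: Leave the culture in ganciclovir for the full period in your protocol, without blasticidin. Isolate clones from the survivors and perform the usual PCR for cassette loss at the permease locus. Take a confirmed clone forward as your deletion line.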